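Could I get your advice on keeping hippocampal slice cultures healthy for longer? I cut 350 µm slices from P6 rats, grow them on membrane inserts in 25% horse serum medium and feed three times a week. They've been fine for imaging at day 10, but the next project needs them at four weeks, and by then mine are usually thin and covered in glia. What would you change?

I'd first reduce the serum, since prolonged exposure to 25% encourages glial growth. Keep it for the first week, then step down to 5 to 10% over two or three feeds. Neurobasal-A with 2% B-27 and 1 mM GlutaMAX is a good alternative if serum lots vary, though it can change excitability.

Run the incubator at 34 to 35 °C, and keep feeding three times weekly with warm, equilibrated medium. Use about 1 mL beneath each six-well insert, with three or four slices and no liquid on top. Keep the water tray full, because evaporation raises osmolality. Cutting at 400 µm gives you a little more tissue, but flattening to around 150 µm and some glial covering are normal.

If glia still take over, add cytosine arabinoside, uridine and fluorodeoxyuridine at about 1 µM each for 24 hours around day 4. Skip this if you study glia or neurogenesis.

Split your next preparation between your current medium, reduced serum, and reduced serum plus antimitotics. At two and four weeks, look for distinct cell layers and low propidium iodide uptake in spare slices, which tell you more than thickness does. If you label with AAV, apply it in the first few days, before the glial cap limits access.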